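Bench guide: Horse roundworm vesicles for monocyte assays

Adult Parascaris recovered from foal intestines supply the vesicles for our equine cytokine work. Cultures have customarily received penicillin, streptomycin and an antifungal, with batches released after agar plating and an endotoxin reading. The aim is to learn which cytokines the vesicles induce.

A quick reading could credit vesicles with cytokines induced by mycoplasma, which can survive those drugs, evade both checks and co-purify.

1. Add ciprofloxacin to the usual drugs, at 10 µg/mL in every wash and 5 µg/mL throughout culture, renewed daily, because later purification won't reliably remove mycoplasma.
2. Run mycoplasma PCR and plates on each day's medium. Pool only harvests negative on both, since one positive contaminates the rest.
3. These doses are unproven in Parascaris, so first compare contamination, motility and vesicle activity with and without ciprofloxacin.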